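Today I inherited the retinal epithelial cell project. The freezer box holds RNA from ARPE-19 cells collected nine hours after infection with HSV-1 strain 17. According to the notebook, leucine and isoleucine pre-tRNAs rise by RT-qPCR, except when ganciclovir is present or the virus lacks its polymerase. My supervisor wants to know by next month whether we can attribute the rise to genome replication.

The drug and the deletion feel like two arguments, but each leaves few templates and hence little viral RNA. I need to stop replication while keeping transcription high. I will borrow an ICP4-null virus, which overexpresses immediate-early genes, and repeat the existing conditions beside it, its parent and mock.

Genome qPCR must show that it has not amplified. I will back up the RT-qPCR with a northern blot, reading precursors separately because the stable mature pool moves little.

I also want viral RNA totals, ganciclovir included. That means equal total RNA, an rRNA stability check, and spike-ins added before depletion. My measure will be (viral reads/spike-in reads) × 10⁶, since differing host shutoff makes library totals unreliable.

If precursors rise with the ICP4-null, I will report that replication is dispensable, though it may normally contribute. The evidence that RNA quantity explains this is thin, so I will check the relationship across replicates. If they stay flat, I cannot argue for dependence unless some nonreplicating infection reached the viral RNA level of an inducing one.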